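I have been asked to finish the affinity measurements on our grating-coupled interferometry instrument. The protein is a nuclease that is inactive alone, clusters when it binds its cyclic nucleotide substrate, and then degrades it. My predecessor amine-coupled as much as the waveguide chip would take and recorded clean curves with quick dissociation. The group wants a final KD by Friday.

The fully loaded chip stands out, because packed subunits could cluster and start cutting. A waveguide senses bound mass just as SPR does, so escaping fragments would pass for quick dissociation, perhaps inflating KD by an order of magnitude or more.

I will make about six surfaces with successively halved protein concentrations and run both the substrate and a non-cleavable analogue. The number I want is where the substrate's KD stops falling, checked against an analogue value that stays flat throughout. If my signal disappears first, Friday's answer is an upper bound.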